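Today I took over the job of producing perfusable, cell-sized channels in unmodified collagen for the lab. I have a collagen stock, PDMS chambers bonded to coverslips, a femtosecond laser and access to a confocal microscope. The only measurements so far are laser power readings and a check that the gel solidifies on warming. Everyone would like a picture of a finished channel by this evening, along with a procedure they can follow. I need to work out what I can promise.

A picture taken this evening could pass off a bubble as a finished channel. The laser makes a lumen by cavitation, and the gas can stay for tens of seconds or as long as two hours. When it leaves freshly set collagen, the channel closes, most likely because the network is not yet sufficiently crosslinked. I will promise gels today and channels tomorrow.

1. I will apply aminosilane and then glutaraldehyde to the glass and PDMS so that the collagen stays attached.

2. I will cast the gels, warm them until set, and hold them hydrated for about 24 hours. Everything afterwards depends on this wait.

3. I will calibrate on a gel of the same age, beginning with 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. With the optics fixed, dose is proportional to power divided by scan speed. Below the cavitation threshold I should expect tracks of a micron or less, and above it lumens of roughly 8–10 µm. I will treat 2 × 10⁵ J/cm² as a rough guide and locate our own threshold. Horizontal channels narrow over depths of 50–200 µm, so each layer needs its own setting.

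4. I will write the pattern, starting near 8 µm for single-file cells and adjusting for the cell type. Smaller channels impede entry, while 12 µm ones connect better but let cells in together.

5. Once no bubbles remain, I will take confocal reflectance cross-sections and perfuse fluorescent beads of about 0.5 µm. Cells obstruct beads, so they go in afterwards. If nothing flows, I will check the casting time before suspecting clogs or increasing pressure.

The procedure should say that the evidence for ageing is qualitative, covers 4 mg/ml rat-tail collagen, and establishes neither the mechanism nor the minimum wait. Much wider channels, other preparations and photocrosslinked gels may differ. To save time or switch materials, I would write one pattern at several gel ages and take the youngest that reliably stays open and passes beads after the gas has gone.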